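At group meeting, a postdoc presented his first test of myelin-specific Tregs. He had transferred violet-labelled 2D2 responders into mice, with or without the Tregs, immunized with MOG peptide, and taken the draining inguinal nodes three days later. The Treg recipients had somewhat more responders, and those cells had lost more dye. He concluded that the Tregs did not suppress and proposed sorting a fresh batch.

His Tregs may be working. Antigen-specific Tregs seem to slow the departure of divided responders, so their nodes can look more active than control nodes whose cells have moved on. He should repeat with harvests on days 3, 4 and 5, reading total responder numbers and dye dilution across node, spleen and central nervous system. Lower numbers and less dilution overall, with survival unchanged, would support suppression despite an early excess in the node. Evidence for delayed departure is slim, and giving both arms the exit blocker FTY720 would help test it.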